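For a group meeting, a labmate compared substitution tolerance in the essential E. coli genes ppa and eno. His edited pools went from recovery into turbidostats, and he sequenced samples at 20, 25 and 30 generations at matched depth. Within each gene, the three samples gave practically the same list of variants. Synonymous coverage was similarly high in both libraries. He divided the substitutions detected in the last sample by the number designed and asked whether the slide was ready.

The variant lists stayed the same from generation 20 to generation 30 in both libraries, and that settles the main question about timing.

Presence can be misleading in a pool sampled just after editing. Cells with a defective essential enzyme may not yet have dropped out, and the gene that sheds them more slowly looks more tolerant than it is. The remedy is continued growth, typically starting with about 15 generations, until losses have subsided in every library. His turbidostats have already supplied that growth, and his samples show that neither pool is still shedding variants to any meaningful extent.

He can keep the calculation as it stands, using generation 30 for both genes and the same detection rule. Matched depth and similar synonymous coverage make the comparison reasonable, and he needs neither another passage nor a correction factor. The slide is ready once it states the medium and the endpoint. Those define what tolerated means here, because viable but very slow variants may also have washed out.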